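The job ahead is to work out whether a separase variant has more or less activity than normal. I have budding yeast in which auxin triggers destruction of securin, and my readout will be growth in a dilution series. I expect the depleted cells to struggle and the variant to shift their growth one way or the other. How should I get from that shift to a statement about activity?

First I have to learn what more separase does to this particular strain. It's tempting to picture a null that can't import enough separase, but depleted W303 cells at 25°C are sick from too much activity. There, esp1-3A gives partial relief despite harming pds1Δ. My allele and depletion depth may behave differently, so I need my own reference.

I'll introduce centromeric wild-type ESP1 or empty vector, keep selection on, and plate ten-fold dilutions at 25°C with and without 500 µM indole-3-acetic acid. A mild known hypomorph would cover the opposite direction, if I can find one. The variant will be judged against wild-type ESP1 in the same degron cells, remembering that changed binding or localization could mimic changed activity.

No response to extra ESP1 means I assign no direction. Rescue points to too little separase, so the excess-activity reading is out. If extra ESP1 is harmful only on auxin, I'll take better growth as probably less activity and poorer growth as probably more.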